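How null is a null? A long-trusted deletion in the fly gene draper reduces transcription but leaves some receptor, which probably explains why neurons are still pruned. The mild defect invites a hunt for a second receptor, although a true coding null disrupts pruning consistently. I take from this that an unverified zero can misdirect everything built on it.

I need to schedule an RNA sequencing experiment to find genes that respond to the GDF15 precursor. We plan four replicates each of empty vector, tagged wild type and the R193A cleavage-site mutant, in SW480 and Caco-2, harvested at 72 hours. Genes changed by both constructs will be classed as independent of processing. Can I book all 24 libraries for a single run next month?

My classification also takes a mutant's label as proof that an activity is gone. If enough remains to do the job, outcomes that need the activity will seem not to.

R193A is my trusted deletion, and mature GDF15 is the residual receptor. Genes responding to it would land on my processing-independent list, and differences between lines could pass for differences in precursor biology. The fly remedy doesn't transfer directly, since deleting the gene would remove the precursor too.

This mutant resists cleavage in SW480 but still gives mature-sized protein in Caco-2, so validation goes ahead of the booking. First I'll scan the whole precursor for convertase motifs, including the untested candidate at residues 209–212. Then I'll blot reduced 72-hour medium from all six groups for a C-terminal tag, and calculate mature over total signal within each line. I'll book libraries where the mutant's mature fraction is negligible. The Caco-2 arm will probably have to wait for a double mutant, which must prove to be both secreted and uncut.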